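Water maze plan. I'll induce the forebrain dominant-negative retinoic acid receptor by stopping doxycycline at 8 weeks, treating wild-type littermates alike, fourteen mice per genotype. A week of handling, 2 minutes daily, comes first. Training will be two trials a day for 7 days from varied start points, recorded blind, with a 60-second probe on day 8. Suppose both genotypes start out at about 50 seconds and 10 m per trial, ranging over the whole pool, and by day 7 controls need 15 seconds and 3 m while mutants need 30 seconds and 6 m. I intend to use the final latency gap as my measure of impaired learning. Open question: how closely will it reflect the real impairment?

A mouse lowered into the pool must swim, leave the wall, search and climb out. A mutant could take longer simply by swimming slowly or floating, but explaining a doubled latency that way requires half the average speed. Initially, both genotypes cover 10 m in 50 seconds, or 0.2 m/s. On day 7, controls cover 3 m in 15 seconds and mutants 6 m in 30 seconds, both still 0.2 m/s. The extra time is entirely extra distance.

An anxious mouse might instead circle the wall at normal speed. However, these animals arrive accustomed to handling, and both genotypes range over the whole pool with equal scores when it is most unfamiliar. Anxiety would have to emerge selectively later and add 3 m per trial. That is unlikely, and the recorded tracks would show it.

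Between swims, a wet mouse cools, but two daily trials of under a minute impose little chilling or fatigue with ordinary drying and warming, and unchanged speed supports this. Transgene expression also persists through these waits as long as doxycycline stays withdrawn.

The final latency gap should therefore reflect the learning impairment closely. Mutants take 15 seconds longer and swim 3 m farther, having improved by 20 seconds against the controls' 35, so they learn, but less well. Latency is a sound measure here, reported alongside path length and speed, and the day 8 probe will show how far the deficit concerns memory for the platform's location specifically.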